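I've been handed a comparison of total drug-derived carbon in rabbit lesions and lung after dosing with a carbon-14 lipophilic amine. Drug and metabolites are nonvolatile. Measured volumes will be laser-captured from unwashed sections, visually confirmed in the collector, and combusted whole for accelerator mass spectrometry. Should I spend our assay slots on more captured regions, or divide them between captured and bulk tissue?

The samples are tiny, but accelerator mass spectrometry is suited to minute amounts of label.

Comparing tissues after handling that no standard shares does give me pause. With extraction and LC-MS/MS, microdissection can under-read lesions and lung unequally, so I'd want homogenates from the same animals. The probable routes are drug breaking down or staying stuck in tissue.

Those routes matter only if the assay needs intact, extracted molecules. Mine burns the entire piece. Bound drug and breakdown products all contribute their carbon-14, and nothing is rinsed away or evaporates beforehand. Since total label is what we want, bulk samples have no such loss to correct. I'll use the slots for more captured regions and compare label per volume directly.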